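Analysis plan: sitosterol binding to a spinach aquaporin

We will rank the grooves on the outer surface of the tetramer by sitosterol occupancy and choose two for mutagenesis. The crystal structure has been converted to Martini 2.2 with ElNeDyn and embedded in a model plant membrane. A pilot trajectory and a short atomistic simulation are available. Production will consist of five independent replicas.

Before production, we will compare each bulky groove-lining side chain with the bead-mapped crystal structure, tracking its outermost bead's distance to a core backbone bead. The network holds only the backbone, so side chains can swing into lipid and distort occupancy despite stable RMSD and agreeing replicas. Residues that stay outward in the pilot, but point inward crystallographically and atomistically, will be reset and held by internal distance restraints throughout equilibration and production. Others will remain free. Because evidence for this artifact comes from one transporter family, we will report both restrained and unrestrained occupancies.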